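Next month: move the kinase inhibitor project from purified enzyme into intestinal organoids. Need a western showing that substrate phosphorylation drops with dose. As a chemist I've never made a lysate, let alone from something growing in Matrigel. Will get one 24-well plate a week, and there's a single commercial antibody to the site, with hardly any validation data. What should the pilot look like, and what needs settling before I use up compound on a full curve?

Use the first plate to find out whether the antibody reports your site and how many wells make a lane. I'd give six wells each to vehicle, one high dose of your compound, a known inhibitor of the kinase or pathway, and untreated material for antibody tests. Try one to two hours at about 100 times the enzyme IC50, up to 10 µM, with 0.1% DMSO throughout. Pool three wells per sample, and keep organoid age and time since feeding constant, because fresh growth factors change signalling.

Matrigel is protein, so it distorts both the protein assay and the gel. Break up the domes in cold cell recovery solution, leave on ice for about 30 minutes, spin at 300 g for five minutes and wash with cold PBS. Include phosphatase inhibitors, and keep compound in the treated samples to limit rebound. Lyse each pellet in about 50 µl of RIPA with protease and phosphatase inhibitors for 20 minutes on ice, spin hard and measure the supernatant by BCA. Heat in sample buffer and load 10 to 20 µg. Block in 5% BSA and start the antibody at 1:1,000 overnight in the cold. Practise on a colleague's cell line first, which costs no organoids.

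You want a band of the right size that disappears with lambda phosphatase (use lysate made without inhibitors or SDS) and falls with the reference inhibitor. Phosphatase only proves phosphate dependence, so confirm identity by substrate knockdown or a site mutant in a cell line. You also need an antibody to total substrate, and a dilution series showing that signal tracks loading.

If the basal signal is faint, stimulate the pathway or shorten the harvest. If total substrate is clear but the phospho band is still missing, run the same lysate in sample buffer with and without heating, since hot SDS may occasionally cost you a phospho signal, though most sites tolerate it. If the antibody fails, try Phos-tag gels with the total antibody, or targeted mass spectrometry.

Use the second plate to settle treatment time and check toxicity. Then run vehicle and seven threefold dilutions on three separate weeks, plotting phospho over total.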